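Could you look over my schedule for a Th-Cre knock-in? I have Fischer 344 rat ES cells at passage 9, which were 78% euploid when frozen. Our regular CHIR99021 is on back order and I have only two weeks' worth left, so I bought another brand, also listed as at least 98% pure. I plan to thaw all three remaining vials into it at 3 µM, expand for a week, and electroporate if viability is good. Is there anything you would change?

Yes. Leave two vials frozen, and use your remaining regular inhibitor as a control. A different brand can leave rat ES cells with twice the aneuploidy, or more, within your week of expansion, even at low passage and with good viability. The evidence covers very few products, so yours needs its own check.

1. Thaw one vial and divide it between the two brands, both at 3 µM in otherwise identical medium.
2. Passage every two days, at least three times, then freeze the spare control cells.
3. Have about 55 G-banded metaphases from each culture read blind, with abnormal chromosomes identified.
4. Subtract the new brand's euploid fraction, b, from the regular brand's, a. With 55 cells each, the 95% margin is 1.96 × √[a(1 − a)/55 + b(1 − b)/55].
5. Electroporate in the new brand only if b meets your injection cutoff and the difference plus its margin is a loss you can accept. Read more metaphases if it is borderline.

If it fails, wait for the back order and restart from unexposed cells. Note brand and lot on every karyotype, and recheck your knock-in clones before injecting.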